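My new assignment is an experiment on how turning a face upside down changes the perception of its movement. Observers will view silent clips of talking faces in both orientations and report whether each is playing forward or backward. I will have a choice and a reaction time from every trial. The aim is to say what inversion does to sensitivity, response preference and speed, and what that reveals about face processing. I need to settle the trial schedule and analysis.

My instinct is to randomise everything. That would give me better sensitivity for upright faces, a "forward" bias for them, and slightly slower answers to inverted ones. Only the sensitivity difference is evident when orientations are blocked, however, so I couldn't credit all three to face processing. Nor could I simply blame the shuffle, since practice or who takes part might explain the discrepancy.

I therefore need both schedules, with one observer pool, equal trial counts and identical exclusion rules. In the blocked schedule, half the observers will start upright and half inverted. I'll match clips across orientations, use equal numbers of forward and backward clips in each block, and take answers after playback.

From the proportions of "forward" answers to forward clips (H) and backward clips (F), I'll get d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2, using the inverse cumulative normal z. Comparing each c with zero will locate any bias.

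The deciding test is the schedule-by-orientation interaction for c and log reaction time. I'll call a gap design-dependent if it reliably shrinks, and not explained by interleaving alone if it persists.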